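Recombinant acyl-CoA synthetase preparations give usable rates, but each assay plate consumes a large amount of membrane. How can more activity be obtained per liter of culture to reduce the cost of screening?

The biggest gain usually comes from growing more cells at a lower temperature. Assuming E. coli, try Terrific Broth or rich autoinduction medium, shifting to 18 to 20 °C for overnight expression. Baffled flasks filled to a fifth of their volume often give several times the biomass of LB.

Compare conditions in 50 mL cultures, scoring total activity per liter. Assay the lysate, low-speed pellet, membranes and supernatant once to locate any losses.

- If much of the enzyme is in inclusion bodies, reduce IPTG to 0.05 to 0.1 mM or try C41(DE3) or C43(DE3), rechecking host background. Rare codons justify a tRNA plasmid.
- If unbroken cells hold the activity, use two or three cold passes through a pressure homogenizer.
- If activity stays in the supernatant, spin at 100,000 g for an hour, or screen with clarified lysate if its blank is low.
- If activity decays, add protease inhibitors and freeze single-use aliquots in 10 to 20% glycerol.
- If it is a mammalian long-chain synthetase with a C-terminal tag, try an N-terminal tag or none. Extra C-terminal residues can cut activity severalfold, probably by hindering active-site closure. This doesn't hold for every construct, so compare in small cultures before switching.

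Using less enzyme may save even more. Moving from 100 µL in 96 wells to 20 µL in 384 wells cuts membrane per well fivefold, and a longer incubation helps while the rate stays linear. Pool the preparations before screening so that every plate uses the same lot.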